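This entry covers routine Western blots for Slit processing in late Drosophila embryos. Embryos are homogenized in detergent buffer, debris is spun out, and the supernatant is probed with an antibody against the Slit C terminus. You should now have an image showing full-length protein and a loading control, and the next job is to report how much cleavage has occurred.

A missing C-terminal band cannot measure cleavage, because the fragment may not extract as readily as intact Slit.

1. Inspect both 80 and 40 kDa. Labs differ for unknown reasons, so check your own preparation. The fragment can be clear near 80 kDa without collagenase, or scarcely visible until digestion reveals it near 40 kDa.
2. Probe the N terminus. A fragment near 150 kDa indicates cleavage even without its partner.
3. If neither C-terminal band appears, extract the insoluble pellet in hot SDS, since clearing may have removed the fragment.
4. Gently dissociate about 75 embryos in 500 µL of M3 medium, pellet the cells, and blot the medium to catch released fragments.
5. Incubate washed cells in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Spin, then blot supernatant and pellet beside enzyme-free controls. A digestion-dependent band is consistent with matrix retention.
6. Digest soluble full-length Slit too, because the enzyme might itself create the band.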